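Find malaria cysts in a mosquito's gut, and you might assume that it will become infectious. At high temperatures you would often be wrong. Many of those infections never reach the salivary glands, possibly because the cysts are cleared or fail to burst.

Or watch ethidium enter a cell after stimulating its P2X7 receptors, and you might announce that their large pore has opened. Yet some such cells shut out a bulkier dye, and we don't know how the ethidium gets in. Both times, you have accepted an easy achievement as proof of a harder one.

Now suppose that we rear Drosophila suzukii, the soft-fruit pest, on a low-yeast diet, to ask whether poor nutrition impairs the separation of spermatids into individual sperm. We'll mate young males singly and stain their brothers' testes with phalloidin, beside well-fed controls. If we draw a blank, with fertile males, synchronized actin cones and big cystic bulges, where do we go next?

Notice that we would have watched the journey without checking the arrival, so late losses would be invisible. Moving cones are our gut cysts, and separated spermatids are our infected glands. Fatherhood, like ethidium uptake, is too easy a test, because a share of working cysts will do. We could pronounce a harmful diet harmless.

In melanogaster, a mutant can pass all these tests with roughly half its cysts failing. That's slender evidence, and for diet in another species it only tells us where to look.

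So keep the diet, and take testis cross-sections to the electron microscope. Use controls to establish what mature cysts look like, because young ones normally share cytoplasm. Score whether every spermatid has its own membrane. Score cytoplasm removal separately. Then compare both, across several males per diet, against a margin you chose before looking.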